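When you design a pass-or-fail test around your clearest examples, the real cases that it fails tend to be of one kind, and that kind seems not to exist.

Take protein complexes. You capture one protein with an antibody, and a partner comes along. Should you insist that capturing the partner also brings back the first? In membrane complexes, true members often work in only one direction, possibly because the antibody's target is buried or subunits fall off.

Or take drug binding sites, marked with a light-activated mimic. Convention accepts a site only if plenty of the real drug keeps the mimic out. But with weak, oily drugs, true sites can stay labelled, perhaps because the mimic holds on harder. In neither field does failing the test establish absence.

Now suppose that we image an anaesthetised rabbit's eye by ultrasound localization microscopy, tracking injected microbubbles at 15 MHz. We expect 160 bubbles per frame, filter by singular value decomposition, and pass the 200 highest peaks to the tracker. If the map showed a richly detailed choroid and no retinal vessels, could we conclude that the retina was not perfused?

Look at what a bubble must do to be counted. It has to win a contest of brightness, and the losers are never examined. A faint retinal bubble is our one-way partner, or our stubbornly labelled site. It is probably pushed out by choroidal echoes, clutter and noise together. That beautiful choroid vouches only for the winners, and we might declare a healthy retina bloodless.

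So we could not. A detection cap can remove an entire faint layer even when set above the expected count. Reconstruct again, altering only that limit by removing it. If connected vessels rise above the background in the vessel-free vitreous, processing hid them. If not, examine filter losses, imaging plane, sensitivity and perfusion. And don't measure density on the uncapped map, which contains false localizations. Register the frames, suppress residual tissue signal and subtract the noise level measured in the vitreous, and only then localize and count.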